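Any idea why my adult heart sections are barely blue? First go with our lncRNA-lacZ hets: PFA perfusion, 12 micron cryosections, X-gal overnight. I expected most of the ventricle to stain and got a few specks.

Overfixation is my first suspect, especially if the hearts also sat in PFA after perfusion. Beta-galactosidase loses activity quickly in PFA, and one copy of a lncRNA reporter may make little to begin with.

1. To test fixation, flush a heart with cold PBS and freeze it unfixed in OCT, saving the apex for RNA. Fix the sections in 0.2% glutaraldehyde for 5 to 10 minutes on ice and stain them beside your existing ones. If only the new ones work, you have your answer.
2. The signal may be too weak for thin sections. Low levels often appear as dots in cardiomyocytes, so your specks could be real. Cut at 20 to 30 microns, use a homozygote if available, and stain a lightly fixed 1 mm slice too, since faint staining adds up with depth.
3. The stain itself may be off on a first attempt. Use fresh 1 mg/ml X-gal, 5 mM each of potassium ferricyanide and ferrocyanide, 2 mM magnesium chloride and 0.02% NP-40 in PBS at pH 7.4. Incubate for 24 to 48 hours at 37°C in a dark, humid box. Avoid a CO2 incubator, which acidifies the buffer and encourages endogenous activity.
4. Adult expression may be lower or patchier than you expect, particularly if that expectation comes from embryos, whole mounts or bulk RNA. Run RT-qPCR for the lncRNA and lacZ on the saved apex, with DNase and no-RT controls. Plenty of lncRNA with little lacZ points to the allele, such as a retained neo cassette or a deleted enhancer.

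Include a wild-type heart and a known lacZ-positive tissue in the next run. Matching specks in the wild type are background, while a blank positive control points to processing or reagents.

If gentle fixation still gives little, try Salmon-gal with TNBT, watching closely for background, or use RNAscope on wild-type heart to see the native transcript directly.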